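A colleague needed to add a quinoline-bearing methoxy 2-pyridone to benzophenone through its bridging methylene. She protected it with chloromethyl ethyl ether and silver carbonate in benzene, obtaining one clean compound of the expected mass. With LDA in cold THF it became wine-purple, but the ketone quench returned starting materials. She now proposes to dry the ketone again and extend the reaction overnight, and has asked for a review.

Redo the protection without silver, using diisopropylethylamine (2 equivalents) and chloromethyl ethyl ether (3 equivalents, carcinogenic) in dry DMF for 3 hours at room temperature. With this electrophile, silver and non-polar solvents can defy the familiar rule and favour nitrogen. Her compound is probably the N-isomer, whose anion can be purple yet unproductive, so further drying is unlikely to help. Few substrates support this pattern, so she should compare the old and new acetal carbon shifts: 71–78 ppm suggests nitrogen, and about 91 ppm oxygen. Only the separated O-ether should be lithiated.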